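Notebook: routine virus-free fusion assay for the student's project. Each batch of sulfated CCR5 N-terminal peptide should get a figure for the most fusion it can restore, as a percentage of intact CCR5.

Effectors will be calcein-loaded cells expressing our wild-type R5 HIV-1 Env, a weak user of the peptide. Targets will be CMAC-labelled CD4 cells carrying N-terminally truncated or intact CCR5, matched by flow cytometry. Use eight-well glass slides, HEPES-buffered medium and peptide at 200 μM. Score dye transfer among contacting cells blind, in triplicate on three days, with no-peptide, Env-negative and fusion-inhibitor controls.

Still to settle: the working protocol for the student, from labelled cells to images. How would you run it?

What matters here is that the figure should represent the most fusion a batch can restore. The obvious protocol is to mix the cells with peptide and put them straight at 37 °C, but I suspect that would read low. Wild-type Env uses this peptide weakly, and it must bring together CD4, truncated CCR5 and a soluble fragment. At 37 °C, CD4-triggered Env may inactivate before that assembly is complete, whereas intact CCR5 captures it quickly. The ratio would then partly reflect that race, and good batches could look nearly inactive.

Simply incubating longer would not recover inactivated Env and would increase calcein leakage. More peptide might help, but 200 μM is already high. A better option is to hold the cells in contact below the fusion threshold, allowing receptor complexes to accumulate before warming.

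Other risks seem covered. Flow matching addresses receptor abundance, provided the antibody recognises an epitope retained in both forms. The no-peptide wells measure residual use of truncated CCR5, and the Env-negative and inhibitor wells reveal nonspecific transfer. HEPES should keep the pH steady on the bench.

That leaves the temperature of the hold. Should both targets share it? Identical treatment looks fair, but the two receptors may have different fusion thresholds. Intact CCR5 works efficiently and could start fusing in quite cool conditions, whereas the truncated form may remain arrested well above room temperature. Since assembly generally slows with cooling, a convenient bench temperature risks leaving much of the possible rescue unrealised. The hold also helps only if the complete complex can form, so adding peptide at the end would waste it.

I would therefore have the student establish the warmest non-fusing temperature separately for each target, in steps of about three degrees from 18 to 30 °C, with peptide in the truncated-receptor wells. Wells given fusion inhibitor just before warming should show essentially no dye mixing. For each batch, combine the washed cells with 200 μM peptide in the test wells, hold for about two hours at the chosen temperatures, warm to 37 °C for two hours without removing peptide, and image. Score contacting pairs and express background-corrected fusion as a percentage of intact CCR5. In the first run, include a longer hold to confirm a plateau before calling the result a maximum.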